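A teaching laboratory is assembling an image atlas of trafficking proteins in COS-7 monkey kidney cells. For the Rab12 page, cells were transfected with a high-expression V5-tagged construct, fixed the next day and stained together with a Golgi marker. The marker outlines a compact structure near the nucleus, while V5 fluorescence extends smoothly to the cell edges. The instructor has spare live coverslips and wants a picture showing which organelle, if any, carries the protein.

Treat the spare coverslips briefly with cold digitonin and rinse out their cytosol before fixing them. The reason follows from what makes a pixel bright.

Rab12 cycles on and off membranes. A Golgi pixel collects bound signal M plus soluble signal C, while its neighbor collects roughly C. Their brightness ratio is therefore about (M + C)/C, or 1 + M/C. When overexpression makes C large, the ratio approaches one and the organelle disappears. Longer exposure scales both terms, and switching the tagged end leaves the soluble pool present.

Contrast thus requires lowering C while keeping M. Fixation immobilizes both, so removal must come first. Digitonin supplies the selectivity because it acts on cholesterol, which is richer in the plasma membrane than in most internal membranes.

This gives the procedure. Prepare cold 110 mM potassium acetate, 2 mM magnesium acetate and 20 mM HEPES, pH 7.2, and the same mixture at five times the strength. Roughly a day after transfection, rinse the cells gently twice in the normal mixture. Give them 5 minutes on ice in that mixture plus digitonin at 40 µg/mL. Rinse once, leave them in the strong mixture for 5 minutes, and rinse at normal strength again. Finally, fix with 4% paraformaldehyde for 15 minutes, wash in PBS, and block and stain as before.

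Each assumption needs checking, because the recipe comes from HeLa cells and has not worked uniformly in other hands. Soluble GFP tests removal of C, and its persistence calls for more digitonin or time. Unextracted cells provide the reference for attachment and Golgi shape, with damage calling for less. Untransfected cells test antibody specificity. If M disappears too, try normal strength in place of the salty soak.

Because C and possibly some M are discarded, the atlas should label the picture as Rab12 remaining after extraction.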